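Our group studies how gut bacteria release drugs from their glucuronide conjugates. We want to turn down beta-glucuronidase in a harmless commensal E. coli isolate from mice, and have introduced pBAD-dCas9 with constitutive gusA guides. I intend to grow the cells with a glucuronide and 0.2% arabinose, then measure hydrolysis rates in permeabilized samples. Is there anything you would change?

Your inducer is a sugar, and your target is a carbon-utilization gene. Arabinose at 0.2% can itself suppress gusA, leaving little range even with a matched control. Start without it, since pBAD leakage can supply enough dCas9 for roughly 100-fold knockdown.

Leakage in your isolate is unknown, so pilot a few guides beside no-guide cells grown with and without glucuronide. Proceed if glucuronide strongly raises control activity and good guides return it toward baseline. If all guides are weak, titrate arabinose from very low doses, keeping only those that preserve control activity.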